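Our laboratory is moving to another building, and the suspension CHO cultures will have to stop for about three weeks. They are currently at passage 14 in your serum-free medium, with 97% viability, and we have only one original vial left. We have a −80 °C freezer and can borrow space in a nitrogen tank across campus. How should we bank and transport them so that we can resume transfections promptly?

Freeze a bank from the current culture now, store it in the nitrogen tank, and leave the original vial unopened. Passage 14 at 97% viability is good starting material. Aim for 15 to 20 vials, and take a sample for mycoplasma testing.

Harvest in mid-log phase, spin at about 200 × g for five minutes, and resuspend at 10 million viable cells per mL in cold, fresh growth medium with 7.5 to 10% DMSO. Twenty 1 mL vials need about 100 mL of culture at 2 million cells per mL. Put them promptly into a controlled-rate freezing container at −80 °C overnight, then transfer them to vapour-phase nitrogen. Test-thaw one vial before the move, ideally keeping the culture running until you have seen it recover.

Carry the vials in a charged dry shipper or buried in dry ice in a vented box, and make transfers quickly, since they warm within minutes. Move the original separately. Keep three or four new vials at −80 °C as a second-site backup. They should tolerate three weeks there, but put them on dry ice while the freezer is moved.

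To restart, first confirm that the incubator, CO2 and shaker are stable. Thaw two vials rapidly at 37 °C, dilute into warm medium, spin out the DMSO, and seed at 0.3 to 0.5 million cells per mL with your usual supplements. Keep some of your current medium lot for this, and leave out any selection until they recover. Split every two to three days, and transfect once viability exceeds 95% and doubling time is normal, usually after about three passages, or 7 to 14 days. Include a familiar control plasmid to compare with your earlier yields.

If that delay is too long, ask a neighbouring laboratory to thaw a vial ten days before you reopen, so that you can collect a growing culture.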